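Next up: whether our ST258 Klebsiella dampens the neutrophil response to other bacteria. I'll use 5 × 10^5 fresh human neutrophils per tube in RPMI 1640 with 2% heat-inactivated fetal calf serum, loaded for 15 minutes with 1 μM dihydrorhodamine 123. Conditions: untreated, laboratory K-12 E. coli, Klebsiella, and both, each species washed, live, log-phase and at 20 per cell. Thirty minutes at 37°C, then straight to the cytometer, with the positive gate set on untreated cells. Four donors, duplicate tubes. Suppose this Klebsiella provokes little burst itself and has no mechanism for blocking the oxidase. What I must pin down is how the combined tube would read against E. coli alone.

Your readout depends on living neutrophils making peroxide, which oxidises the dye with help from myeloperoxidase. The assay is best established with soluble stimuli or opsonised bacteria, whereas your serum supplies essentially no complement. That favours poor uptake of encapsulated Klebsiella, while rough K-12 can still engage neutrophils, for example through fimbriae. The E. coli response may be moderate, but largely unengaged Klebsiella should compete little with it.

Live bacteria also consume oxygen and peroxide, and the combined tube doubles their number. To lower your signal, they would have to exhaust the oxygen or intercept peroxide generated within neutrophils. Extracellular Klebsiella has poor access to that peroxide, and substantial oxygen depletion is unlikely over thirty minutes in an ordinary, mixed, aerated suspension.

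Could forty bacteria per cell kill enough neutrophils to mimic suppression? That would require substantial extra death within half an hour. Washed K-12 and ST258 are not rapidly cytolytic, and death following phagocytosis generally takes longer, so this is unlikely. A viability dye and cell recovery would readily show it.

On your assumptions, expect the combined tube to read about the same as E. coli alone, perhaps slightly higher from the added stimulus, in both percentage positive and median fluorescence. Compare within each donor, with E. coli alone clearly above untreated. A weak response to Klebsiella by itself would not carry over into the mixture, so a substantial, reproducible fall would be evidence of interference worth pursuing.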